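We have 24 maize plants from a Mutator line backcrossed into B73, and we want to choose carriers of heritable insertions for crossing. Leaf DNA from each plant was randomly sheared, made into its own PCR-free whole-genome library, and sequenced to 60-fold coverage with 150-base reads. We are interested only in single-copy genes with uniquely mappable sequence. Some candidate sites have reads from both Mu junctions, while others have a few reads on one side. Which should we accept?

The right filter follows from how a junction becomes a read.

When junctions are amplified from a transposon primer, each has its own relative efficiency e, and its yield after n cycles scales as e^n. An efficiency of 0.9 over 40 cycles leaves under 2%. Real insertions then often lack one end and have no typical abundance, so calls must rest on either end recurring in independently sampled pools.

These libraries had no PCR, so n is zero and that factor is one. The flanks also map uniquely. Counts therefore follow copy number, and the usual requirement for both junctions and a heterozygous read fraction applies.

1. Find the depth per chromosome copy. A heterozygous insertion occupies one of two homologues, so it receives 60/2 = 30-fold coverage.
2. Find the usable reads. Requiring 20 bases on each side of a junction leaves about 110 of 150 read positions, so expect 30 × 110/150 = 22 reads per junction.
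3. Find the chance of missing an end. Under Poisson sampling it is exp(−22), which is negligible. Real coverage is somewhat less even, but an absent end still counts against a candidate.
4. Require several independent fragments at each junction, with the flanks overlapping by Mu's nine-base target-site duplication.
5. Let J be the mean of the two junction counts and R the number of reads spanning the empty site with comparable anchors. Compute f = J/(J + R). Expect about 0.5 for a heterozygote and nearly 1 for a homozygote.
6. Allow for sampling. With around 40 informative reads, the standard error is roughly 0.08, so accept heterozygotes from about 0.3 to 0.7. A somatic insertion in a fraction s of cells gives f near s/2, so set aside sites with low fractions or a few one-sided reads.
7. Cross the accepted carriers and genotype their offspring, since a sector filling most of a leaf could still resemble a heterozygote.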